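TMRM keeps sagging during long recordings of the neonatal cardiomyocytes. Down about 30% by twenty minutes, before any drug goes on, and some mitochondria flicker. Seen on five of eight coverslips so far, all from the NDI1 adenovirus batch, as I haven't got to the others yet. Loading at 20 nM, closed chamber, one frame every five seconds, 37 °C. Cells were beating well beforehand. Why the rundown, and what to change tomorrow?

The likeliest cause is illumination. Twenty minutes means 240 exposures, and excited TMRM generates oxidants that trigger transient depolarizations, which explains the flicker better than bleaching alone. Tomorrow I'll cut excitation to a quarter, take a frame every 30 seconds, shutter between frames and focus in transmitted light, recovering signal with binning or a wider pinhole.

Next is dye loss, especially if the recording buffer lacks TMRM. I'll load for 40 minutes, keep 20 nM in every solution, including drugs, and pre-equilibrate the chamber because plastic absorbs dye. Third, beating cells in a closed chamber can run short of oxygen or shift the pH, which calls for HEPES-buffered medium and slow perfusion or an open dish.

One coverslip should separate these. I'll record one field at the old settings and image distant fields only at the start and end. If only the recorded field fades, it's the light. If all fade, I'll repeat with the chamber open, where improvement implicates gas exchange and continued decline suggests dye loss.

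I can't blame NDI1 without running uninfected and control-virus coverslips alongside, and I'll lower the viral dose if only infected cells sag. Before adding drugs, I want a ten-minute baseline stable within about 5%, and I'll finish with 1 to 5 µM FCCP to define background. Any remaining drift gets a time-matched vehicle control.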